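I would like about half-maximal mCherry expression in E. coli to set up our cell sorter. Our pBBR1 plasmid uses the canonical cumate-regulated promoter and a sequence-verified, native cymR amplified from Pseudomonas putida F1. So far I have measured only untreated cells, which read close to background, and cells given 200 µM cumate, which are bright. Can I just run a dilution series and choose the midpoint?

Your repressor is native CymR, so it already has Ser110 and Ala171. The extra leak and compressed dose range that warrant rebuilding some pBBR1 cumate circuits come from the evolved substitutions S110G and A171V, which yours lacks. Go ahead with the series. Include solvent alone and twofold steps from about 3 to 200 µM, continuing upward if the signal has not levelled off. Divide blank-corrected fluorescence by blank-corrected OD600, and choose the dose that gives a value halfway between baseline and plateau.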